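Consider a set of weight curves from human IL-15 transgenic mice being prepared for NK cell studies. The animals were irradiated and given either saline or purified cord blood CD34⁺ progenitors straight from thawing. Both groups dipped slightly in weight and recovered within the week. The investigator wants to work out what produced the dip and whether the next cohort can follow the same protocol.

Write the weight change as W = R + C, where R reflects irradiation and handling, and C reflects the graft. Saline controls measure R, so C = W(cells) − W(saline).

Early on, C can be substantial when feeder- and cytokine-expanded NK cells arrive activated, which justifies two to four cytokine-free days beforehand. This graft consists of uncultured progenitors, which take weeks to produce NK cells, so that cause is absent. Similar curves likewise put C near zero. Attribute the dip to irradiation and handling, and repeat the protocol with routine daily weighing.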